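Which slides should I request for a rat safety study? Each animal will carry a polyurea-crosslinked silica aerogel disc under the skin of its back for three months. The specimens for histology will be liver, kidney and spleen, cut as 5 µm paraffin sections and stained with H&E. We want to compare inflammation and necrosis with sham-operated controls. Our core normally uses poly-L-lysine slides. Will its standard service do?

Yes, the standard service will do.

Slide coating becomes an issue with this aerogel when the implant itself is in the paraffin section. It sticks poorly to poly-L-lysine, silane and Superfrost slides and readily detaches early in H&E staining, leaving a hole that could be misread as degradation. Sections of that kind belong on egg albumin-coated glass, which retains the material.

Your discs will sit under the skin, and you are sectioning liver, kidney and spleen. Those blocks contain no implant to fall off, and your scores for inflammation and necrosis come from the organ tissue itself. A special coating would add nothing to that comparison.

Fix the organs in formaldehyde, sample the same regions in every rat, and have them embedded and cut in the ordinary way. Stain implanted and sham groups together, and give the slides to a reader who does not know which group is which. Submit the organs for routine H&E on the core's poly-L-lysine slides.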